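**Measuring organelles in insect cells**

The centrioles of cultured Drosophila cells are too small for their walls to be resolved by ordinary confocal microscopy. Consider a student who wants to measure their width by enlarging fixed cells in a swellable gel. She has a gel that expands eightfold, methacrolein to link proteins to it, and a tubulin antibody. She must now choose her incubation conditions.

Anchoring time deserves her closest attention. A customary incubation of hours can leave centrioles a third smaller than brief treatment would, although the gel itself swells well. She should start with 0.1% methacrolein for 7–10 minutes at 37 °C and wash it out before embedding.

This narrow optimum rests on little evidence and needs recalibrating for fly centrioles. She can anchor parallel samples for 3, 7, 10, and 20 minutes, divide each mean width by an independently measured native width for that marker, and adopt the time whose ratio matches the gel's expansion.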